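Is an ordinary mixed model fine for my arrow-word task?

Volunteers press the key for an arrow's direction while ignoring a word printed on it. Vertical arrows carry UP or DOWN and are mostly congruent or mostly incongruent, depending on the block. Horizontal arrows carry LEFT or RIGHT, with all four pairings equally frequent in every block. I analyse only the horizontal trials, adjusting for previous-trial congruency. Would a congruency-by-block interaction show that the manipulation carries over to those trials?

Adjusting only for the previous trial can fall short, because a word retrieves its last response from further back too. When the analysed words are mostly congruent in one block and mostly incongruent in another, matches with that response can produce the entire interaction.

Your LEFT and RIGHT pairings are balanced throughout, however, so matches should occur about half the time in every cell. Published support for the retrieval account is mixed, and you can check its relevance by counting those matches. With that balance, keep your model and read a reliable interaction as transfer to the horizontal trials.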